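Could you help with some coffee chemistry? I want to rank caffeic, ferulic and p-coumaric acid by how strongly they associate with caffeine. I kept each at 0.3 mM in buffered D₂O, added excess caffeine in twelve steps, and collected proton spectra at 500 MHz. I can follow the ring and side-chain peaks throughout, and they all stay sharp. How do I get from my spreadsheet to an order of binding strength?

Your peaks move because each acid exchanges rapidly between free and bound states, so every position is a weighted average. Protons whose environments barely change report that balance poorly and can return extreme constants. Relying on one peak, or averaging all the constants, could therefore scramble your order.

Start with a diagnostic fit of each column to δ = δ₀ + Δδmax·L/(Kd + L), taking L as the caffeine concentration. You cannot rank an acid that gives only straight lines.

Pooling may not suit your system, so plot log Kd against the largest observed shift change. Provided the big, saturating movers agree, fit each acid with a single Kd across its protons, each with its own δ₀ and Δδmax. Rank those values, quoting bootstrap intervals and the proton-by-proton spread. If the big movers clash, keep their apparent constants separate and investigate pH, reference drift and multiple occupancy, especially as caffeine also stacks with itself.

Then withhold each proton in turn, and tell readers if any omission changes the order. Back up any central conclusion with another technique.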